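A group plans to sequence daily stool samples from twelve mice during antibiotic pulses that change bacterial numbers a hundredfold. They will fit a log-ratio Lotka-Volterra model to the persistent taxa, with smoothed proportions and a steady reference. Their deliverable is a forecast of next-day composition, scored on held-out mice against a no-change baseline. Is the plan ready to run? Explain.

**Model answer**

The model treats a changing quantity, total load, as fixed, and a wrongly fixed quantity pushes error into the free parameters. When the variance of mean-scaled load nears 1, growth rates may cease to resemble those of an absolute fit, probably by absorbing the neglected effect. Interactions are less affected, despite being multiplied by load, and perturbation effects least.

That may well happen here, but it misleads only someone who interprets the coefficients. This group wants predicted proportions, which relative fits can deliver as well as absolute fits even when their growth rates disagree. The held-out score measures that performance directly. The plan should run as written.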